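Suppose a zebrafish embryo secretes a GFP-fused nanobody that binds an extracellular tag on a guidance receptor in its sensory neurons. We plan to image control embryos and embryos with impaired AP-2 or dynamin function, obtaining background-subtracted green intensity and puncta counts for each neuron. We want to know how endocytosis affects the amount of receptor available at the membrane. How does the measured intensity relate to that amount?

Let S be surface receptor, f the fraction of it carrying nanobody, and I the internalized nanobody that still fluoresces. In units of one label's brightness, the green signal is G = fS + I.

If receptor enters with rate constant k and internal fluorescence disappears with rate constant d, then dI/dt = kfS − dI. At steady state, G = fS(1 + k/d).

In this simple model, reducing k can raise S while lowering G. Reduced labeling or receptor supply can lower G too, so G alone cannot determine S.

Dimming does occur with the DMA-1 reporter in C. elegans PVD neurons under chronic AP-2 loss. A shrinking internal pool is the favored explanation, although reduced expression, delivery or nanobody supply remains possible. In fish, it is something to check for, term by term.

First, tag the endogenous receptor so that overexpression doesn't distort its distribution, and add cytoplasmic red. Biosynthetic receptor will be red only, and receptor exposed now or earlier can carry both colors.

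Second, look for I. Image controls, AP-2-deficient embryos and embryos lacking the extracellular tag identically, with Rab7 in a third channel. Total the punctate and diffuse green separately. Substantial endosomal green disqualifies G as a surface measure, and the remainder need not all be fS.

Third, examine supply by comparing red signal, cell-body retention and nanobody secretion. Selective loss of endosomal green supports a smaller k only when supply is preserved.

Fourth, inhibit dynamin acutely under conditions validated for fish, with parallel controls, and count each neuronal region separately. Disappearance favors an endocytic origin. Persistence leaves that origin possible, so follow it by verifying the block and using both colors, endosome markers and AP-2 loss.

Finally, obtain S independently. Give the receptor an extracellular pHluorin, ensure that the bath reaches the neurons, and pulse briefly with membrane-impermeant acid. Use fluorescence before the pulse minus fluorescence during it as the surface measure.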